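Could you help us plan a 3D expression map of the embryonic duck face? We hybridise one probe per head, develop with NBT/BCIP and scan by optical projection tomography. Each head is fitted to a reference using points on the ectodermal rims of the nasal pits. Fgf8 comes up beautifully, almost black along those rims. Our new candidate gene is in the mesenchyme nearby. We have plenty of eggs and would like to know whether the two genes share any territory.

Your darkest stain sits in the same thin epithelium that carries your landmarks. The precipitate blocks autofluorescence, removing the rims from the anatomical image. Expect mapped Fgf8 to spread into the mesenchyme and appear to share territory with your candidate, even if it shares none. I would proceed this way.

1. Change the Fgf8 detection to a peroxidase-linked antibody with fluorescent tyramide. This matters most, because it keeps the rims visible. Leave glutaraldehyde out of these heads to hold down background.
2. For the candidate, scan heads developed for several different times. Pick a time that shows the domain without making holes in the anatomy.
3. Prepare unstained reference heads of the same stage in 4% paraformaldehyde with 0.2% glutaraldehyde, which brightens autofluorescence.
4. Mark the rims, the junctions between facial prominences and proportional positions along the axes. Fit a thin-plate spline to the anatomy, inspect its match to the reference, and only then apply it to the expression channel.
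5. Map about four or more heads per gene. Take the median at each voxel for a conservative domain. The mean shows more of the fringe but favours strongly stained heads. Neither corrects a displacement common to them all.
6. Put a known ectoderm-only marker and an adjacent mesenchyme-only marker through the same procedure. The depth of their overlap estimates your error, and a similar overlap between your genes is unresolved.
7. Check any shared territory in the unwarped scans, then settle it with sections or two labels in one head.

The evidence for improvement with fluorescence is qualitative and comes from limbs, so run step 6 with both detection methods at one stage. Whichever you use, the warp cannot reliably assign signal to thin touching layers. Also, purple intensity compresses high expression, so use it for gradients within a head and avoid comparing levels between heads.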